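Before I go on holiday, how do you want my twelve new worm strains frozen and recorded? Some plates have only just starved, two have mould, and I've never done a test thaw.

Freeze four vials per strain, starting with the clean, freshly starved plates today, as their L1s and L2s survive best.

1. Wash two or three 6 cm plates per strain into about 2 ml of S buffer. Add an equal volume of S buffer with 30% glycerol, mix, and divide among cryovials labelled with strain, date and initials.
2. Put them at −80°C in a polystyrene box so they cool slowly.
3. For the mouldy pair, chunk from a clean area, let the worms crawl out, and pick them to fresh plates. Freeze when starved, usually within a week. If time is short, freeze them now and mark them as contaminated.
4. After at least a day, thaw one vial per strain at room temperature and tip it beside the lawn of a seeded plate. Look for dozens of moving worms the next day, then progeny and the right phenotype.
5. Split the remaining vials between two freezers, using liquid nitrogen if available.
6. In the strain list, record name, full genotype, origin, outcrossing, growth temperature, maintenance notes, freeze date, vial positions and thaw result. For array strains, confirm that marked animals recovered.

Keep Parafilmed backup plates at 15°C until every thaw passes, and send me a list of anything unfinished before you leave.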